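An enzymologist would naturally assume that an enzyme without its catalytic serine cannot support growth. Yet such a mutant of a biotin-making enzyme, produced in bulk, can rescue bacteria that lack the normal one. Its faint activity suffices because each cell needs only a few hundred biotin molecules.

A geneticist might similarly expect that cutting off a surface sugar's precursor would protect bacteria from colicin N, a protein that needs the sugar to puncture them. They still lose potassium almost normally, perhaps because a few receptors persist. The first prediction confuses damaging something with eliminating it, and the second may do the same.

Worked case.

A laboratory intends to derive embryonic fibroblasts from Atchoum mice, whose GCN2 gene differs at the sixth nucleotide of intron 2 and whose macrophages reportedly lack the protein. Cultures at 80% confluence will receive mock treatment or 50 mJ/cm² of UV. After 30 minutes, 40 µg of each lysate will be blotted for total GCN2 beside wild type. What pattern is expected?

Here, too, the route to a product is damaged but still present, and a modest yield can register strongly. The splice donor is the impaired component, and antibody detection stands in for the undemanding growth test. Someone predicting empty lanes would underestimate the protein and might discard sound cultures as contaminated.

Analogy only raises this possibility, but for Atchoum fibroblasts the answer is known: GCN2 appears in both mock and irradiated lanes, possibly more faintly than in wild type. Whether it is full-length or active is unsettled. Include validated exon 12 deletion fibroblasts, treated both ways, on the same membrane. A band that disappears only in those lanes is residual GCN2, and experiments requiring complete absence should then use the deletion.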